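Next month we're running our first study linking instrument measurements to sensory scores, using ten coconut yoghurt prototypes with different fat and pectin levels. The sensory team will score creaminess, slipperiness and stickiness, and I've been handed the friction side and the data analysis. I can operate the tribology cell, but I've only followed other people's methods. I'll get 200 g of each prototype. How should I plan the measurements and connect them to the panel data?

I'd measure all ten in triplicate with one fixed method, then compare a few preselected friction values with the panel means. Measure viscosity too, since fat and pectin both change it, and you'll want to know what friction adds.

Practise on a shop coconut yoghurt, then try your two most different prototypes before fixing the method.

- Start with glass on PDMS at 1 N and 37 °C, sweeping about 0.01 to 200 mm/s to catch any low-speed friction peak.
- Standardise gentle stirring, warming time and rests. Record three sweeps per loading and keep the first, since it best represents intact yoghurt. Average only same-numbered sweeps across loadings, unless all three agree within replicate scatter for every prototype. Shear and warmth may change each recipe at a different rate, so pooling sweeps could hide differences.
- Use three fresh loadings, with each complete set of ten in random order. Clean between loadings, and start each set with new PDMS and a reference oil.
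- Allow roughly 30 g for friction, 60 g for viscosity and 20 g for pH and particle size, depending on your cells. Keep the rest for repeats, and confirm that the panel has its own supply.
- Test the same batches within a day or two of the panel, because yoghurt changes in storage.

Ask for duplicate, blind, randomised scoring, and check that the panel separates the products on each attribute. Before seeing the scores, choose your predictors, such as first-sweep friction at 1, 10 and 100 mm/s and viscosity at 50 reciprocal seconds. Include one value for worked yoghurt, such as the third-sweep peak, since no one sweep is known to represent the mouth best. I'd expect slipperiness to rise as friction falls, creaminess to depend on both measurements, and stickiness to follow viscosity more closely.

Plot each relationship using product means. You have ten independent points however many replicates you run, so a correlation needs to exceed about 0.63 in magnitude for 5% significance, before allowing for multiple comparisons. Limit regressions to viscosity plus one friction value, and check them by leaving out one product at a time. Colour the points by fat level to see whether fat alone explains a trend.

If friction barely separates the products, use your reserve to try a fixed addition of artificial saliva.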